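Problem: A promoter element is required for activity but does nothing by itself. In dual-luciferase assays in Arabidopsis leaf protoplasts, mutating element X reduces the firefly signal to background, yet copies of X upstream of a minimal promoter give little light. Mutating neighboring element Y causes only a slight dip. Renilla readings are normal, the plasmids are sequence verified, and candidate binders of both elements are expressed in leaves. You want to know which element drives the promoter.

Mutate Y in the inactive X-mutant plasmid and test whether light returns. X may serve to prevent repression through Y. In that case Y's effect stays hidden while X is intact, and single mutants can make both elements look activating. If several elements seem inert, start with those whose binders repress other genes.

Transfect the wild type, both singles and the double into one protoplast preparation, with replicates. From the firefly/Renilla ratios, find (Y mutant − wild type) and (double − X mutant).

- When only the second is clearly positive, infer that X counters repression through Y. X might contribute activation too, but other sequences drive the restored signal.
- When both are positive, treat Y as an ordinary repressive element opposing X.
- When the double stays dark, X may be an activator that needs partners, or it may counter a repressor you have not tested.

After a rescue, overexpress Y's candidate binder with all four reporters. Repression should appear when X is lost and vanish when Y is also lost. A response that persists without Y is probably indirect.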